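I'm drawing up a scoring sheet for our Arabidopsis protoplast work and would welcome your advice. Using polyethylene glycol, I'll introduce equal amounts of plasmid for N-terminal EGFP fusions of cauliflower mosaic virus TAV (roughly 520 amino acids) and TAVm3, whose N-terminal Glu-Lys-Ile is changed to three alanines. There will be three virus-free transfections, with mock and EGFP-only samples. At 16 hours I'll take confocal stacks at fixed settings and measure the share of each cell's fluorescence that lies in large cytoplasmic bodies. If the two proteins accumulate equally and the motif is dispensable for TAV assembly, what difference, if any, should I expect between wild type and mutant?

Let's put the sizes side by side. TAV is roughly 60 kDa and EGFP adds 27 kDa, while the mutation changes just three residues. The tag could shift assembly, but both constructs carry it. To create a difference, it would have to interact differently with the two N-termini. EGFP's own dimerization is weak, at roughly 100 micromolar, against perhaps a few micromolar of dispersed fusion, so it is unlikely to drive body formation. The EGFP-only sample checks its behaviour alone.

Now we compare times. EGFP matures within roughly an hour, and a protein this size diffuses across a protoplast in minutes. Sixteen hours leaves ample time for both, and equal accumulation gives both proteins the same supply for assembly.

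What could saturate? If we pack half the signal into 1% of the cytoplasm, the bodies are about 100 times brighter than their surroundings. Clipping would understate their share, so we choose the fixed settings using the brightest bodies.

Under your assumptions, we expect no systematic difference. Both fusions should put a similar, probably substantial, share of their fluorescence into large cytoplasmic bodies, with scatter between cells. Free EGFP should stay diffuse, and mock cells give us the background.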